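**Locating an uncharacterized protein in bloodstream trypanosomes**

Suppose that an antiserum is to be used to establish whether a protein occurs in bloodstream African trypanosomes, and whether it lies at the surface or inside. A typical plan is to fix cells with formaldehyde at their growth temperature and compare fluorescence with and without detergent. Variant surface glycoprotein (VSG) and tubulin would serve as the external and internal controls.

This plan can miss a protein that is present. In Trypanosoma brucei, polyclonal antibodies fail to detect GPI-PLC and ISG-70 beneath the coat after direct 37°C fixation, even with Triton, although both proposed controls work. Other targets may differ, but an unknown protein should be prepared cold by default.

Dilute the cells promptly in five volumes of ice-cold buffer. Collect them at 11,000 g for 2 minutes at 4°C, resuspend in ice-cold buffer, and combine with an equal volume of cold 6% paraformaldehyde. Fix for 10 minutes at 0°C, wash twice and attach to poly-lysine. For potentially internal targets, include 0.1% Triton during blocking and primary incubation. Use a known shielded protein as the positive control and a null mutant to establish specificity.

Warm fixation probably cross-links VSG into a barrier, although epitope damage or the different handling could explain the contrast. The complete procedure works regardless.

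Staining that requires cold preparation but no detergent only suggests a shielded surface protein. Confirm it by non-penetrating labelling before assigning a surface location.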